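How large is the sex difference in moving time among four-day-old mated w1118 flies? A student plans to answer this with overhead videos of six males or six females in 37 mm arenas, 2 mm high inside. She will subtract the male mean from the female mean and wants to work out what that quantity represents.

A quick subtraction would credit sex alone with a gap that can include the ceiling's influence:

Gap at 2 mm = gap at 3 mm + female shift − male shift.

Cancellation requires equal shifts, yet locomotion overall shifts roughly one and a half times as much in females, relative to normal variation.

Extra headroom permits more identity swaps, but exchanging labels barely changes a group's sum, or therefore its mean. Pooling zones, however, can hide changes in males' central movement.

So film at 3 mm, take one mean per single-sex video, and subtract separately for the outer 3 mm and the centre.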